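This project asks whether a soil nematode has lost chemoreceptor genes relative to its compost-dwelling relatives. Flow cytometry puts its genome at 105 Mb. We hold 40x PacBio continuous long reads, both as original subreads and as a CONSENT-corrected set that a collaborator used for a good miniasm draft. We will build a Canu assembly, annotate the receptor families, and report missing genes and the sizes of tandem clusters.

Because unassembled sequence would be scored as gene loss, Canu will start from the original subreads and correct them itself. Reusing the collaborator's set with correction disabled could drop about a third of the genome and reduce NGA50 more than tenfold, breaking up receptor clusters. Success in miniasm does not show that those reads suit Canu.

We will also assemble the subreads with miniasm and polish the result, since prior correction may have fragmented the collaborator's draft. All three candidates will be judged on contiguity, base accuracy and evidence of misjoins. The risk is poorly characterized across species, and small or simulated benchmarks can conceal it or favor the wrong assembler, so selection will rest on our full dataset.

Before annotation, total length and summed length of contigs over 50 kb must each approach 105 Mb. A large shortfall will suspend gene counting. We will report a receptor as lost only when its expected locus is assembled continuously and raw reads support the absence.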